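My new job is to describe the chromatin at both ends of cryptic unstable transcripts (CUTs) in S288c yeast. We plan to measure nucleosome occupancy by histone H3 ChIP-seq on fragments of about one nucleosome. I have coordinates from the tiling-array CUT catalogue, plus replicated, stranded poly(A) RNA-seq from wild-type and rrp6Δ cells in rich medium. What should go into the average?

First I need to know which entries accumulate without Rrp6. I'll normalise coverage, call stretches where (rrp6Δ + 1)/(wild type + 1) reaches about two, and confirm entries with same-strand overlap covering at least 25% of either length. About a fifth fail, and they supply most of this catalogue's mild 3′ nucleosome dip, most likely because many aren't CUTs. Strong stabilisation of those entries by strand-specific RT-qPCR would change my mind about that. I'll plot both groups, describe CUTs from the confirmed one, and distrust features concentrated in the other.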